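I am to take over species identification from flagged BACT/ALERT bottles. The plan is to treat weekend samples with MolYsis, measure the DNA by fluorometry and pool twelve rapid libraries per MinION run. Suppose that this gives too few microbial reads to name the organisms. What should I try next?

I'd be combining processed extracts in one sensitive measurement. Their other ingredients can suppress it, so more material needn't mean more signal. Pooled seawater extracts do this in dye assays, where negatively charged surfactants mask positively charged ones.

Here, depleted extracts can kill the shared pores, probably through carryover. I might blame low input and waste another flow cell by loading more. Pore survival and A260/230 should help distinguish these explanations, but beads may not rescue such extracts.

I'd go back to the broth and omit depletion, which offers only about 1.6-fold when most DNA is already microbial. I'd extract 1–1.5 mL untreated with an inhibitor-removal kit, use 1.8× AMPure XP beads if A260/230 is below 2.2, pool only extracts that pass, and remove human reads computationally.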